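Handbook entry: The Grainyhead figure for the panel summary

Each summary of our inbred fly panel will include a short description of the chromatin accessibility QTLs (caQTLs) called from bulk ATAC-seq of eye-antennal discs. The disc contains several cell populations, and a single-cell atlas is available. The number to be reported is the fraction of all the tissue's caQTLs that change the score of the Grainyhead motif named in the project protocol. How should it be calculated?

Count across all caQTLs together. Dividing the regions is useful when the aim is to discover enriched motifs. For that purpose, testing disc caQTLs against controls from the same cell population's regions, defined by an independent single-cell atlas, yields motifs that pooling overlooks. They need correction across motifs and sets, and are then treated as leads. Here the motif is fixed in advance and the quantity is a tissue-wide proportion. No grouping of regions can alter a variant's score.

1. List each caQTL once, including those outside the atlas's region sets, because the denominator must cover the whole call set.
2. Score both alleles with Cluster-Buster and the protocol's Grainyhead matrix, so that successive summaries are comparable.
3. Mark variants whose score rises or falls by more than 3, since gains and losses both count as changes.
4. Divide the marked count by the total. Control SNPs are unnecessary because the figure makes no claim of enrichment.

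Enter that pooled fraction in the summary, along with both counts and the score threshold.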